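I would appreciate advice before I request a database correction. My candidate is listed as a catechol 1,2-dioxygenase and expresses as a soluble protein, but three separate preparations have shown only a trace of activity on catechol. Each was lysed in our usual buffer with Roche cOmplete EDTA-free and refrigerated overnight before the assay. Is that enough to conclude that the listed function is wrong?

Hold the correction, because all three preparations share the same hazards. That inhibitor mixture can suppress nearly all activity, and a day's refrigeration can roughly halve what remains. Only one yeast enzyme underlies this warning, so verify it for your candidate. Make paired lysates from a new pellet, omitting the mixture from one, and assay both at once, unfrozen. Add it back to an inhibitor-free aliquot at the same strength and for the same duration. If activity returns and then drops, the annotation stands. If nothing returns, investigate iron, the tag and other substrates.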